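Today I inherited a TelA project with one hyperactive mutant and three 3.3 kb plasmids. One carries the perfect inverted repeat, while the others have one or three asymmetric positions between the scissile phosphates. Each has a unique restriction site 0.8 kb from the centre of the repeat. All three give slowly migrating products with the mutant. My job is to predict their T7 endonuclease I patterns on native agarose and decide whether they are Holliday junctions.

I should look first for 2.5 and 0.8 kb, the lengths of the separate arms. At a perfect inverted repeat, junctions from hyperactive TelA mostly behave as if the nuclease cuts all four strands, whether the sample is crude or purified and even when digestion is short. The textbook two-strand model would point me to fragments averaging twice the right size.

My arithmetic starts at the site's centre, so a = 2.5 kb and b = 0.8 kb. The arms are released in equal numbers, making 0.8 kb the dimmer band. I will pencil in lesser products at a + b = 3.3 kb, 2a = 5.0 kb and 2b = 1.6 kb. Pairing can occur either way round, and the doubled sizes mark like arms joined together.

The one-position variant should look essentially the same. I cannot call the three-position variant in advance, because such a plasmid can give either distinct two-arm products or mostly single arms. The reason is unknown, so I will digest all three side by side under identical conditions.

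At the bench, I will react negatively supercoiled DNA, which promotes recombination, and only then linearize it. I will excise every slow species separately so that leftover substrate cannot conceal a 3.3 kb product. Each gets 3 units for 10 minutes at 30 °C. The uppermost species, probably a multimer, may leave more arms paired.

Normal telomere resolution also gives 2.5 and 0.8 kb, so every purified sample needs a lane without nuclease. I will also digest each unreacted linear plasmid to check that the site alone is not cut. With those lanes clean, conversion to single arms supports a junction, although it leaves orientation unreadable.

Finally, I will try less nuclease over several time points to seek two-arm products. My forecast rests on one lab's qualitative gels, and overdigestion could contribute.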